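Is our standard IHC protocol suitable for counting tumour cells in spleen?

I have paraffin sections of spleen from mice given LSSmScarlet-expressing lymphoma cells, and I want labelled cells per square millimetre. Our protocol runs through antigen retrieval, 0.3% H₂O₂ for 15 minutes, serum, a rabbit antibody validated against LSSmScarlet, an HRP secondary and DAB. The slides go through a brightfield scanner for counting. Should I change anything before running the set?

A count made after hastily dropping the peroxide to protect the reporter could come out too high. Spleen is rich in red cells and granulocytes, whose peroxidase activity can deposit DAB where there is no tumour. Keep the block and run your protocol as written.

Peroxide is a real problem when you identify cells by LSSmScarlet's native fluorescence. In that setting, even 0.3% for 15 minutes at room temperature can wipe out the signal, and you would design the stain to avoid it. You, however, are detecting the protein with an antibody and counting brown cells in brightfield. The protein only needs to retain its epitope, and whether it still fluoresces has no bearing on your result.

Include the ordinary controls. A known positive section taken through every step confirms that the epitope survives processing. Spleen from a mouse without labelled cells checks antibody specificity, and a section without primary shows background from the detection reagents. If those look right, count the DAB-positive cells with a consistent threshold and divide by the tissue area examined.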